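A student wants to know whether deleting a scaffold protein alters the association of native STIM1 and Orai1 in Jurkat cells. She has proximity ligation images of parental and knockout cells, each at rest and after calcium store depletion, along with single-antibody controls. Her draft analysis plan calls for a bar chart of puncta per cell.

**1. What could her chart miss?**

Depletion gathers both proteins at ER-plasma membrane junctions, and puncta can grow while their number holds steady. Equal bars could thus conceal a response. Neighbouring amplification products may merge into one object, although that explanation is untested.

**2. What should she extract from each cell?**

She needs count, integrated intensity and mean punctum area, which is total positive area divided by count and is undefined without puncta. After subtracting background, she should apply one threshold, set from the single-antibody controls, and run Fiji's Analyze Particles. Watershed splitting, circularity filters and tight upper size limits would split or discard enlarged puncta, so she should omit them.

**3. Which measure should decide the knockout question?**

She should use the one that most reproducibly distinguishes depleted from resting parental cells, selected before she examines the knockout. It may well be count. Laboratories disagree on whether counts rise, and nobody has established why, so she must check in her own cells. She can then compare the depletion-induced change between lines across independent experiments.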